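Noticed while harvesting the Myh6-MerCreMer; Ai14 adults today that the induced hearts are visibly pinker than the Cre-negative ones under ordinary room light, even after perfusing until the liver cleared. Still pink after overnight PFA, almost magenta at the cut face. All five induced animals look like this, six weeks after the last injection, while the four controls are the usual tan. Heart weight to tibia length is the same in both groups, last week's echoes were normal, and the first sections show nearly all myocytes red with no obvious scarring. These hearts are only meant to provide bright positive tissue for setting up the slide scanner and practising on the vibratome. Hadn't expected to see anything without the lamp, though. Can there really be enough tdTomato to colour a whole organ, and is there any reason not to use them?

Yes, there can, and they're fine to use. Ai14 drives very strong expression, myocytes make up most of the heart's mass, and tdTomato absorbs green light strongly enough to act as a visible pink pigment. With normal echoes, heart weights and histology, nothing here suggests a problem.

They'll be extremely bright, so start the scanner at low illumination and short exposures, check for bleed-through into neighbouring channels, and reset exposure on your real samples if those are dimmer. Scan a tan control alongside to establish autofluorescence.

For the vibratome, embed in about 4% agarose and start at 100 µm with a slow advance. Store the spare tissue in the dark at 4°C in PBS with 0.02% azide, and it should serve as a positive control for months.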